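An output can reach its maximum long before the activity behind it does, and then a large loss looks like none.

Take mice carrying the human form of the appetite receptor MC4R. A customary dose of its natural activator suppresses their feeding normally, because it drives even an insensitive receptor to the full response. Only a low dose exposes the defect.

Or take mice with a receptor deleted from some neurons. A brain region can stain almost normally and support normal behaviour while many cells lack receptor currents. Positive cells probably mask their neighbours, and may suffice for the task. In both examples, less than full function passes the test.

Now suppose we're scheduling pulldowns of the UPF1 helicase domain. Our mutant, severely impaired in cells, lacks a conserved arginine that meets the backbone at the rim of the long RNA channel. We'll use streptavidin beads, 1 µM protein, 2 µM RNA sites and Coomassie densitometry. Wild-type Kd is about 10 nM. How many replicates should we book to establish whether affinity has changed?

Before counting replicates, ask whether the signal has room to respond. Repeating a measurement at its ceiling mostly gives you a precise ceiling. Our RNA corresponds to the customary dose, and our band to the normal behaviour. Before washing, wild type is 99% bound and a tenfold weaker mutant is 92% bound. A schedule designed around a faint band would probably miss that gap, and we'd report unchanged affinity.

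So predict the band from the contacts that remain and from concentration relative to Kd. A conserved, functionally important backbone contact can go with little effect on recovery, probably through compensation and saturation. Other labs' experience is mixed, so run one pilot pulldown to check, normalised to input. Then spend your replicates on gel shifts, titrating protein against trace RNA through the half-bound point. Use the scatter in the first fitted Kd values to decide how many more to book.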